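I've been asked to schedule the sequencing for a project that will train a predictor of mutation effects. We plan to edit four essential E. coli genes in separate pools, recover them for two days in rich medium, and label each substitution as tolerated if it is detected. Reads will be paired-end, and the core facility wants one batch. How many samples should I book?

Before counting tubes, I should ask what the labels mean. We would record that something is still there and infer that it works. That inference flatters the result whenever a thing can persist after its function has failed.

I remember this from ageing mutant flies that fly badly. Their nerve branches stain well, and often lengthen, while the synapses on them deteriorate, so measuring branches misses the decline.

Our reads are like those branches, and sustained division is the function we haven't checked. Cells with damaging edits can outlast two days of recovery, probably on spare enzyme capacity. They also disappear at different rates for different genes. The predictor would be fed false "tolerated" labels, most heavily from the slowest gene, and I can't tell beforehand which that is.

So I'll book for a time course. Each library needs a recovery sample, a generation-zero sample after overnight expansion, and three cultures sampled at 5, 10 and 15 further generations. That is eleven per gene, or 44 altogether. I'll keep OD600 at or below 0.5 and transfer about 1,000 edited cells per variant. Labels will come from one shared time point at which dropout has levelled off in all four genes, and I'll reserve a second run in case any needs longer.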